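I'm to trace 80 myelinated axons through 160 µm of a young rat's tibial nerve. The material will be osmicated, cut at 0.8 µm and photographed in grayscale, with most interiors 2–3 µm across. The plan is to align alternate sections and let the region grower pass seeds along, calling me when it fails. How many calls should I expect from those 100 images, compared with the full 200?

My first instinct is half as many. But these images aren't independent jobs, since each supplies the starting guess for its successor. Removing intermediate views makes every guess staler, and the smaller the thing being followed, the less staleness it can tolerate.

My guesses are seeds, aimed at interiors only 2–3 µm wide. A little bending or imperfect alignment is probably enough to spoil one. That argument alone can't tell me whether the total goes up or down. The known behavior for axons below 4 µm, though thinly documented, is that doubling the gap nearly triples the failures per image. Promising half the calls would get even the direction wrong.

I should expect about 35% more corrections from alternate sections. Using a rough rate of one stop per twenty steps at 0.8 µm, 80 axons through 200 images would give 800 calls, and the shortened series nearly 1,100. I'll ask for every section to be aligned and trace them all, counting stops over the first 25 µm to replace that borrowed rate with my own.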